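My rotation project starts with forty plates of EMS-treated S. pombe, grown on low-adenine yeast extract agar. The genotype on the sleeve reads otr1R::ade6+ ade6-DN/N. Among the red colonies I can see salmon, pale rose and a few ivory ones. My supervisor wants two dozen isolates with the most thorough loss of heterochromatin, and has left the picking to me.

The ivory ones catch my eye, but I need to know what thorough loss looks like in this genotype. The familiar nearly white clr4∆ colony belongs to ade6-m210 strains. In ade6-DN/N strains, the same deletion gives an unmistakable pink. An ivory colony might actually have more heterochromatin, since Hsp90 and Mas5 mutants are very pale yet keep it at subtelomeres. Transcription defects or a silenced pigment gene could also explain ivory.

I cannot choose between salmon and rose from memory, and other labs do not all report the same colors. I will grow our parent and its clr4∆ derivative on this batch of agar, matching the screen's time and temperature. Whichever shade clr4∆ takes is the shade I will pick.

After restreaking those picks with the controls, I will demote any that are sickly or temperature-sensitive on rich medium. Some of the remainder may be RNAi mutants, so I will claim complete loss only where tlh RNA rises strongly and H3K9me2 drops to background at dg and tlh.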